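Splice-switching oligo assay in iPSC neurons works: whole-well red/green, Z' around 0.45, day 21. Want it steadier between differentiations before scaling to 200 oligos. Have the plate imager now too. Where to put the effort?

I'd put it into per-cell imaging of neurons and normalization within each plate. Whole-well readings mix splicing with cell composition, survival and debris, all of which shift between differentiations.

1. Add a nuclear stain and a neuronal marker in far red, then take the median background-subtracted log ratio of healthy, reporter-positive neurons. Aim for at least 300 per well, and keep cell counts as a toxicity readout.
2. Spread 8 to 12 wells each of non-targeting and positive control oligo across every plate, and express results as percent of that window. Include a half-maximal dose, which reveals uptake differences that a saturating dose hides.
3. Freeze one large, tested batch of progenitors or young neurons for the entire screen. Keep seeding density, coating and media lots fixed, and fill edge wells with buffer.

First, run a control plate from each of three differentiations on both instruments. If imaging tightens the results, adopt it. If only the baseline moves, normalization is enough and you can keep the faster reader. If the half-maximal response moves, work on cell maturity and delivery.

A Z' of 0.45 is already usable with replicates, so I'd screen once it holds around 0.4 to 0.5 across batches. Run duplicates on separate plates, then confirm hits by dose response and endogenous RT-PCR in an independent differentiation.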